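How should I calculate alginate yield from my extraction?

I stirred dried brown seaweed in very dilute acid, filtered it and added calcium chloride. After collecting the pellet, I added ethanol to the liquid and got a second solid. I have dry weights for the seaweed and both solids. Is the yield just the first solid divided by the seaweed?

Dividing those weights is customary, but it counts everything calcium precipitates as alginate. Mild extraction can give mostly other material, inflating yield severalfold. Evidence on the size is limited, so test yours.

Hydrolyse both solids, since alginate can escape into the ethanol fraction. Measure mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, running known alginate alongside for recovery. Multiply the summed, recovery-corrected uronic acid mass fractions by 0.907 to get the alginate fraction. Percentage yield is 100 × solid mass × alginate fraction ÷ dry seaweed mass. Name each solid by its sugars.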